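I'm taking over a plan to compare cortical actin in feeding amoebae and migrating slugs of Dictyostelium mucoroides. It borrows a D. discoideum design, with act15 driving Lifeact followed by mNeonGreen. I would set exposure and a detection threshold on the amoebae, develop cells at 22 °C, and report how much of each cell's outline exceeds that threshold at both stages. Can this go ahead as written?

The calibration belongs to one stage of life and is being applied to another. That only works if the probe is about equally abundant in both, and development can change which proteins a cell destroys. A shortage of probe then passes for a shortage of whatever it binds.

In my case, a dimmer reporter would push stretches of outline below threshold, and I'd write that slug cells have a patchier cortex even if their actin were unchanged.

I know that in D. discoideum, constructs ending in mNeonGreen, with its C-terminus free, can look fine during growth and lose most of their brightness in slugs. Degradation is only an inference, and other labs' results don't all agree. Nothing there establishes a problem in D. mucoroides, but it justifies a pilot.

I'll build mNeonGreen-linker-Lifeact, the order that lasts better in D. discoideum. I'll also make Lifeact-Achilles, since Achilles is the recommended choice for the last position, though that particular pairing is untested. All three constructs get the same vector, promoter and imaging settings. For each, I'll measure amoebae and both ends of about ten slugs, subtract background, and divide the slug median by the amoeba median. If the original falls far below the others, I'll switch to mNeonGreen-Lifeact, after confirming its pattern with phalloidin, and unless my chosen probe is about equally bright at both stages, I'll set the threshold relative to each cell's own cytosolic signal.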